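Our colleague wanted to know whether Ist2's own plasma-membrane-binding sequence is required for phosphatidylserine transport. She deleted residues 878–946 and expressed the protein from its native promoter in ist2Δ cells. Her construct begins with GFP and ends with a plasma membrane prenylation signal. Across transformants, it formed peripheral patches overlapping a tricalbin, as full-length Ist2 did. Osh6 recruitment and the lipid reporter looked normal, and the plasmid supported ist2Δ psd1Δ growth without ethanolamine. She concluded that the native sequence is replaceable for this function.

Her conclusion is sound. Deleting this end of Ist2 becomes a problem when it leaves the long disordered linker attached to the ER alone. The tagged protein can then mislocalize and appear to aggregate, so a phenotype may reflect loss of functional protein. Results on that behaviour are mixed among labs, and anyone making such a construct should check it by imaging.

Her protein, however, ends in a prenylation signal. The linker is still held at both ends, by the transmembrane domain in the ER and by the lipid anchor in the plasma membrane. This is the appropriate design for asking whether the native anchor contributes something beyond attachment. Her images supply the localization check, and the null background excludes help from an endogenous copy. Recruitment, reporter distribution and growth all agree.

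She can go ahead and report that a substitute anchor supports transport under these conditions, with no redesign. Her claim properly concerns the identity of the anchor, since the construct still tethers the membranes and keeps Osh6 at contact sites.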